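Enzyme digestion is used to identify the sugars at the ends of carbohydrate chains: if a peak moves, the enzyme's target was there. Some zebrafish egg chains, though, end in galactose joined to galactose. This cap withstands a standard galactose-removing enzyme and gets scored as absent.

Botanists meet a similar problem with phloroglucinol, a stain that chiefly reports one component of lignin. Anthers can stay pale while still containing the polymer, probably because its makeup differs. Both tests see only part of what they are asked to total.

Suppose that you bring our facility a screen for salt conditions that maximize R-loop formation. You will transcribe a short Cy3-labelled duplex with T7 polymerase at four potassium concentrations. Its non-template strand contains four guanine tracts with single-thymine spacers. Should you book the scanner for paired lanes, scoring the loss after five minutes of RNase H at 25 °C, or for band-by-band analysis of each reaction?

Paired-lane scoring would also make one reagent the judge of several forms, dropping any that respond poorly. Here the counterpart of the capped chain or pale anther is an R-loop with a G-quadruplex in its displaced strand. Short-looped ones can partly outlast mild RNase H treatment, so a productive buffer could look mediocre. Not every lab sees this, and we recommend timed digests at 25 and 37 °C.

Choose band analysis, dividing the sum of both shifted bands by all DNA signal in the undigested lane. Bring three identity controls. Transcription with 1 mM ITP plus 4 mM GMP in place of GTP should give neither band. Using 7-deaza-GTP plus GMP should leave just the faster. Untranscribed DNA, folded in 100 mM KCl and 40% PEG-200, should mark the quadruplex alone, just above duplex.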